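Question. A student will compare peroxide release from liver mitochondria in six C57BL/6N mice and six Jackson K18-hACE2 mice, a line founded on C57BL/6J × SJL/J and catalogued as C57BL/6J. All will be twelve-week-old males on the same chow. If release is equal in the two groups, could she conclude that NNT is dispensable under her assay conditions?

Model answer. The contrast that she means to test is inferred from pedigree and never measured. When an assumed difference is missing, groups can agree simply because they are alike.

She is treating the transgenics as deficient because C57BL/6J carries an Nnt deletion. But K18-hACE2 mice can have the intact gene, probably through their mixed founding. If hers do, she is comparing carriers with carriers, and could declare an enzyme unnecessary without ever having removed it.

She can conclude nothing about NNT until she has established every animal's genotype, whatever the catalogue says. She should run PCR for both alleles on all twelve mice and tabulate the results by group. Only deletion homozygotes count as deficient. If there are none, her question is untested. If genotype coincides with group, she must report that it is confounded with the transgene and the remaining background.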